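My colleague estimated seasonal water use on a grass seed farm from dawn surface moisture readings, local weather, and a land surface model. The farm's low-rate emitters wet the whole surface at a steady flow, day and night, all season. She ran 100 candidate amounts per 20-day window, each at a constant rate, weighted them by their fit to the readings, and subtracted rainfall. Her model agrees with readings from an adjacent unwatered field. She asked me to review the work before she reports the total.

Spreading each candidate amount evenly over time is the usual starting point, and on this farm it is right.

That choice causes trouble when water really arrives in bursts, such as morning sprinkler sets. Bursts can leave a model's soil persistently wetter than the same volume supplied steadily. Since 0.01 cm³/cm³ can be worth 20% or more of the irrigation, a constant-rate fit may then run about half too high while correlating very well. Evidence for that effect is mixed, and on a farm watered in bursts you would check it by running equal totals under both schedules.

These emitters, however, flow steadily around the clock. The assumed schedule already matches the real one, so there is no timing offset to correct.

She should keep her analysis. Her windows are long enough to limit the influence of starting moisture, and the unwatered field shows no background offset. After the routine check that the procedure recovers a known synthetic total, she can sum the windows and report the result.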